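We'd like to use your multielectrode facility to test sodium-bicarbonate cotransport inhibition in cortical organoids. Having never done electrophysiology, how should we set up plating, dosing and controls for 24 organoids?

I'd compare each organoid with its own baseline, using one dose per well. I don't run a facility, so confirm plate format, booking and training with the core's staff.

1. Pilot attachment and activity with four organoids, ideally at least three months old.
2. Coat a multiwell array with polyethyleneimine, rinse thoroughly and add laminin. Centre one organoid per well in minimal medium, let it attach for an hour or two without drying, then top up gently.
3. Allow two to four weeks in BrainPhys, with half changes twice weekly and none within 24 hours of recording.
4. Set an inclusion threshold, such as three electrodes exceeding five spikes per minute. Allocate the remaining 20 to vehicle or 30 µM S0859, balancing activity and batch.
5. Record at 37°C in 5% CO2 with bicarbonate-buffered medium, which the transporter needs. Allow 15 minutes to settle, then record 20 minutes of baseline, 40 of treatment and a washout. Match DMSO at 0.1% and use prewarmed, equilibrated additions.
6. Once activity recovers, repeat with the GABA-A blocker gabazine (10 µM) present from baseline. S0859 can block these receptors in cultured neurons at 50 µM, and possibly at your dose, raising or lowering firing depending on maturity. If gabazine mimics its effect and S0859 adds nothing, receptor block could explain it.
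7. Finish with 1 µM TTX to confirm that the spikes are neuronal.

Use firing rate change per organoid as the primary endpoint. If attachment is poor, try slices under a harp. S0859 also inhibits lactate transport, so confirm any effect genetically before attributing it to cotransport.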